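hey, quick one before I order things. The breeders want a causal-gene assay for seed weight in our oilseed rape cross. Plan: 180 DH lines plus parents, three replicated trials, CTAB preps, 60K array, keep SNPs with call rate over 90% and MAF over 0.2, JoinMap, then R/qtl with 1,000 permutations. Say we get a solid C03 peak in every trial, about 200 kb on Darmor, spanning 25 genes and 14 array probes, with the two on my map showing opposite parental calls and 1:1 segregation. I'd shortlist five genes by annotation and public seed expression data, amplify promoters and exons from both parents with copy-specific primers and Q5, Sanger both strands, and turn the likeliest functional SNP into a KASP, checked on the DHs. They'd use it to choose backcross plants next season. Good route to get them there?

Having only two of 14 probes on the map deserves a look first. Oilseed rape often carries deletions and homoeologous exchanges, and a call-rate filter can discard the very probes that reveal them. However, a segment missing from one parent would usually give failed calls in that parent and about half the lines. Would every probe fail, though? Only those specific to the C copy should. A probe that also binds the A homoeologue could read it as the other allele wherever C is missing, giving opposite parental calls and 1:1 segregation. Your two markers could therefore sit inside a lost segment, with no second C allele to sequence.

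Hold the order and sort the unfiltered calls for all 14 probes and their neighbours by position. Normal calls throughout favour your allele comparison, and scattered failures suggest poor DNA or probe mismatches. A block failing in one parent and the same half of the DHs suggests loss. In that case, sequence an amplicon shared by A and C from both parents, and if one shows only A bases, target the rearrangement with the breeders' assay.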